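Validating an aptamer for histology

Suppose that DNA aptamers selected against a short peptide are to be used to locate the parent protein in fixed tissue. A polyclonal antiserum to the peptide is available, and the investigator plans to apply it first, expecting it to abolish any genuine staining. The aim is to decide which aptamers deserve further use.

Lost staining supports recognition, but surviving staining does not disprove it. Antibodies can mask one site and spare another within about 15 residues. Genuine binders can escape blocking with a PTEN peptide, rabbit antiserum and fixed mouse cerebellum, and other systems should be checked.

Prepare washed protein A beads carrying immune or pre-immune antibodies. Give each an hour with or without 3 µM peptide, three washes, an hour with 1 µM aptamer, and three further washes. Elute with 0.15 M NaOH, neutralise with equimolar HCl, and quantify replicates by calibrated real-time PCR. Recovery that depends on both peptide and immune antibody reveals an available site. Absent enrichment, confirm peptide capture and consider specificity undetermined.

Then stain with 250 nM aptamer premixed with a 50-fold molar excess of recombinant target, looking for reduced signal, and immunoblot an aptamer pull-down from homogenate. Both need an unrelated aptamer as control. Since neither excludes additional targets, knockout tissue is the stronger test. Retain an unblocked aptamer and let these experiments decide its use.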